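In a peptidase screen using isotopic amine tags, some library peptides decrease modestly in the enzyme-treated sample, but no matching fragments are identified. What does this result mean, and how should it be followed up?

Treat these peptides as possible weak substrates, with cleavage still unproven. A modest decrease alone could be slow hydrolysis or measurement variation, and missing fragments don't settle it, because products often escape identification.

These are the explanations I'd consider, in order:

- The decrease may be ordinary scatter. Compare it with the spread between replicate no-enzyme channels, and inspect the spectra for weak or overlapping peaks. A real change should reproduce when you swap the labels.
- Cleavage may be real, but the products were missed. They may be too short or hydrophilic to be retained, singly charged and never selected for MS/MS, or degraded further. Search without enzyme specificity and extract the predicted fragment masses, allowing for a tag on each new N-terminus. Look especially for peaks present only in the enzyme channels, which software expecting complete sets may discard.
- The peptides may have been lost through adsorption, oxidation or uneven labeling. Suspect this if they are mostly hydrophobic, contain methionine or show partly labeled forms. Use low-binding tubes and add the same enzyme storage buffer to every channel.
- If your tags are TMAB, reagent impurities can iodinate tyrosine and histidine (+125.897 or +251.793 Da) and cyanylate cysteine (+24.995 Da), depleting the unmodified peptide unequally between channels. Search for these side products. By default, exclude every peptide containing these residues from quantification, even if unmodified, and report those preferences as untested. Your batch may be clean, but relax this only if identical aliquots labeled with each tag give equal channels and negligible side products.

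After checking the existing data, the most useful experiment is an enzyme concentration series. Try no enzyme and one, three and ten times the original amount, in triplicate with swapped labels. Include inhibited or inactive enzyme at the highest level. A true substrate should decline progressively, and only with active enzyme. As a guide, a real 20% loss should become roughly 90% with ten times the enzyme, assuming first-order kinetics. Check that a known substrate disappears while most nonsubstrates stay near a ratio of one.

For candidates that matter, incubate the synthetic peptide alone at about 10 µM and follow an unlabeled time course by LC-MS, starting at low organic and allowing singly charged precursors. This removes competition from the library, and early time points catch the initial products. Until then, report them as "decreased, cleavage unconfirmed" and leave them out of any specificity motif.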